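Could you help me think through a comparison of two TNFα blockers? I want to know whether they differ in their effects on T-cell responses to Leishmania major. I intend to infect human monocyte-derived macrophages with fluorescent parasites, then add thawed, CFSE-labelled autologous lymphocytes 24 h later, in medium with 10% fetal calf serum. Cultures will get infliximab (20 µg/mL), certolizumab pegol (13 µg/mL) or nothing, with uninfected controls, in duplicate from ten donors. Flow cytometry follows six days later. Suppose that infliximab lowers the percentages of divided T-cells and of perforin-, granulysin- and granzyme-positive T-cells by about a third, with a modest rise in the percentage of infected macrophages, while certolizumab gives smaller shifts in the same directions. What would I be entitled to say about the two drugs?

Your readouts are percentages, which work best when the cells recovered fairly represent the culture. With thawed lymphocytes and infected macrophages kept for six days, it is fair to ask whether death could distort them. Background losses from thawing are shared across arms, so the concern is selective killing, particularly of activated cells bearing membrane TNFα by infliximab. As a rough example, lowering divided cells from 30% to 20% would require removing about 40% of them while sparing the rest. That is a lot here, because calf serum, especially if heat-inactivated, supports little complement lysis, and primary cells carry much less membrane TNFα than the engineered lines used to demonstrate killing. Certolizumab also shifts things the same way without an Fc. Some killing is possible, but I doubt it dominates, and a viability dye with counting beads would check it cheaply.

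Unequal dosing is another possible explanation, but you have about 134 nM infliximab and 143 nM certolizumab. Both should exceed the TNFα present by roughly a thousandfold or more, so the twofold difference in binding sites is unlikely to matter. For the same reason, the gap would not show that infliximab neutralises better, since the drugs also differ in Fc, crosslinking and PEGylation.

Provided the direct, donor-paired comparison between drugs supports the gap, you could say that, at near-equimolar doses in this co-culture, infliximab reduces the Leishmania-induced T-cell response more than certolizumab does, with correspondingly poorer parasite control. Describe the proliferation and cytotoxic-protein results as related findings, since dividing cells are often the ones that acquire those proteins. You would not yet have shown which molecular feature causes the difference, that the T-cell changes cause the extra infection, or that certolizumab is safer in patients.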